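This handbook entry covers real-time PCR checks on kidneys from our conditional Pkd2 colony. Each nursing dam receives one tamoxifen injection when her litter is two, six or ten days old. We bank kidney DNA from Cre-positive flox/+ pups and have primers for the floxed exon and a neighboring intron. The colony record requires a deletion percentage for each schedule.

1. Measure Pkd2 separately for every schedule, because measured deletion can drop far faster than pups grow.
2. Design for about 1% at day 10. This expectation comes from limited Pkd1 evidence, so verify it here.
3. Add a reaction spanning the recombined junction, because real-time PCR cannot resolve the corresponding 0.5% exon loss.
4. Calibrate with known mixtures of recombined and unrecombined DNA extending below 1%, including uninduced controls to establish background.
5. Run that reaction for all three ages, because excised circles can retain the exon and conceal deletion.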